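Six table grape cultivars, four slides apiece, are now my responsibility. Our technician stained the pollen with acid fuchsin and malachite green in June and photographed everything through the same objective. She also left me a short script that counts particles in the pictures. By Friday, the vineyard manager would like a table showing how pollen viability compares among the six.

First I must give the script two minimum areas: one below the smallest aborted grain for the red channel, and one just below the smallest viable grain for green. I will get both by measuring grains I have identified myself in all six cultivars. Values of 60 and 100 pixels², respectively, have worked for grape, but our camera may need others.

My reason is that certain cultivars' viable grains carry small fuchsin-stained beads, probably extruded cytoplasm. Green sees them and red does not, so a common low cutoff pads only the numerator of 100 × green / red. At one counted bead per ten viable grains, a real 80% would read as 88%, and all four slides could tell the same wrong story.

That is only arithmetic, so I need to see the effect here. I will total about 1,000 grains per sample, try both green cutoffs, and view the rejected objects on the photographs. Each cultivar also gets a manual count, which I will rely on wherever beads reach the size of viable grains.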